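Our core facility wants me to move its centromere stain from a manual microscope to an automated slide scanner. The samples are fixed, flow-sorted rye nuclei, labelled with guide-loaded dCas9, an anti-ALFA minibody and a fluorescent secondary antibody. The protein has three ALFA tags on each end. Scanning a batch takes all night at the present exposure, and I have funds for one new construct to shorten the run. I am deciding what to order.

I should order six tags on each end. The scanner collects the same antibody fluorescence as the microscope, and that grows nearly in step with tag count from three to twelve. Moving from 3+3 to 6+6 should therefore roughly double the signal and allow shorter exposures. Merely adding short linkers would gain nothing measurable, and 12+12 gives weaker staining with higher background. These expectations rest on one plant repeat, so I will scan old and new proteins at equal concentrations and compare background-subtracted spots before changing the exposure.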